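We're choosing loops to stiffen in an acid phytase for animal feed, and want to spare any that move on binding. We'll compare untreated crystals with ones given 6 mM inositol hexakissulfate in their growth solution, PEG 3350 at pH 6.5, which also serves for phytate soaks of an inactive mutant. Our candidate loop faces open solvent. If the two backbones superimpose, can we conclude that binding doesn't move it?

The usual objection is that crystal contacts pin the loop, but yours has room to move.

You are, though, borrowing one molecule's conditions for its substitute, and a substitute with a different working range may barely function there. In cell fusion assays, a shortened receptor repaired with a peptide looks feeble on the intact receptor's schedule, probably because it engages more slowly.

What you have borrowed is the pH. Your inhibitor can lose around a hundredfold in potency between 3.0 and 5.5, and give no density at 6.5 even though phytate binds. The backbones might match because both sites are empty, and you could stiffen a loop that needs to move.

Profile inhibition from pH 6.5 to 3.0 first. Soak and cryoprotect at the most potent pH the crystals survive, with concentrated buffer (0.6 M glycine for pH 3.0) and inhibitor close to saturation, about 9 mM. Give the reference crystals the same solutions without inhibitor. Interpret the loop only once an omit map shows the entire ligand.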